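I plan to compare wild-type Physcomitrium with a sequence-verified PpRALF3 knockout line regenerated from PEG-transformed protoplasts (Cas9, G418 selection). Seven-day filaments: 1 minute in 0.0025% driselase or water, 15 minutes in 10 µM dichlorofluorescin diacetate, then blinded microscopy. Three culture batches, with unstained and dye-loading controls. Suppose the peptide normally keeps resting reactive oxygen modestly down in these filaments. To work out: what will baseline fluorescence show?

Let's imagine we reach the wrong answer with every control looking fine, and work backwards. All three knockout batches descend from one regenerated protoplast, so anything that cell acquired travels with the mutation. PEG can fuse moss protoplasts and produce diploids, and transformation can leave plasmid insertions or other changes. Sequencing the target and checking dye loading would miss these.

How likely is that to overturn our prediction? The clone would need both to carry such a change and to have its resting oxidation lowered enough to cancel the peptide's effect. Ploidy changes affect a real minority of regenerants, but only some would shift this signal that far in that direction. Transient stress from protoplasting should also have faded over subculture. So this limits how firmly we can attribute a difference to the gene, while leaving the expected direction intact.

We could also be misled if the filaments weren't really resting. Transfers can provoke an oxidative response, and excitation light can oxidise the dye, especially in chloroplast-rich cells. The water-treated filaments of both genotypes get the same handling, however, and our unstained and loading controls address chlorophyll fluorescence and uptake. To hide the difference, the added signal would have to dominate both groups, which is unlikely with gentle transfers and brief, fixed exposures of fresh fields. Driselase could provoke a much larger response, but those samples aren't our baseline.

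If the peptide normally holds resting reactive oxygen modestly down, we should see modestly brighter dichlorofluorescein fluorescence in water-treated knockout filaments than in water-treated wild type, after background subtraction. Individual filaments will probably overlap, with the shift showing in the batch averages. We would read this as greater general oxidant activity, since the dye doesn't identify a particular species. Before assigning it firmly to PpRALF3, we would check ploidy and confirm it in an independent knockout or a complemented line.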